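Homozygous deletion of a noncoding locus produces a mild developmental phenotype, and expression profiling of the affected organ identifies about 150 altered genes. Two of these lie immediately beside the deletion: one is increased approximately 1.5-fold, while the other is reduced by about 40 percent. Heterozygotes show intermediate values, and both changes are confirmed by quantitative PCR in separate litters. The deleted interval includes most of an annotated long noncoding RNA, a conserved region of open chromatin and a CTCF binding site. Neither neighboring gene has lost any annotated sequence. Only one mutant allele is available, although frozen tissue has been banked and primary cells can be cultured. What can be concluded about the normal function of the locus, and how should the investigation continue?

You can conclude that the deletion affects development and both neighbors' expression, but not yet what the locus normally does. It could act through an enhancer, a CTCF boundary, the RNA or its transcription. The deletion could also create an abnormal transcript or change regulatory spacing. Intermediate heterozygotes don't establish action in cis, and many of the 150 changes may be secondary.

I would proceed in this order:

1. Inspect strand-specific coverage and splice junctions through both neighbors in both genotypes, or run strand-specific RT-PCR on banked tissue. If the lncRNA or an unannotated antisense RNA keeps a promoter but loses its polyadenylation signal, readthrough could inflate a neighbor's signal on the same strand or suppress it from the opposite strand. Even a neighbor divergent from the lncRNA can be reached. If you find readthrough, insert a terminator to test whether it causes the change. Verify the deletion's structure too.
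2. Measure allele-specific expression in heterozygotes, outcrossing for polymorphisms if needed. Imbalance relative to wild-type controls indicates a cis effect, while equal changes in both alleles suggest a trans effect or altered cell composition.
3. Check that primary cells reproduce the changes, then separately delete the open chromatin region, disrupt the CTCF motif and deplete the RNA in wild-type cells. Opposite changes in the neighbors without readthrough make a lost boundary attractive, so follow a CTCF effect with Capture-C.
4. Make the most informative small mutation in animals, which also guards against a linked mutation in the original line. If the cells are uninformative, start with the CTCF motif and an early polyadenylation insertion.

Until then, describe it as a deletion phenotype without attributing it to the lncRNA.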